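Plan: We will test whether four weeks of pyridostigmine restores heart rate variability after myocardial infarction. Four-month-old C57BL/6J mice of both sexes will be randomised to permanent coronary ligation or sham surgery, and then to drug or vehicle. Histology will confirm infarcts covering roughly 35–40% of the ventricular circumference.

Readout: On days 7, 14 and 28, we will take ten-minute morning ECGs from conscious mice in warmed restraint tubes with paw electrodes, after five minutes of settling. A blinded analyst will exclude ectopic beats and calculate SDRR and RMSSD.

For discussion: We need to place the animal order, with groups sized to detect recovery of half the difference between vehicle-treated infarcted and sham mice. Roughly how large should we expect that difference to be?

The difference we hope to restore depends on sham mice having vagal modulation that infarcted mice have lost. A mouse that has spent five minutes in a restraint tube is likely to be running at around 700 beats per minute, with strong sympathetic drive and much of its vagal activity withdrawn. Our shams have the most to lose, so the tube risks pushing both groups towards the same low variability.

We have little reason to blame the model itself. Infarcts covering 35 to 40% of the circumference should be large enough to disturb autonomic control. Warming limits cold stress, morning sessions hold time of day steady, and sham surgery accounts for the thoracotomy. Blinded removal of ectopic beats should stop arrhythmia from inflating variability in the infarcted mice. None of those steps brings back resting vagal tone, though.

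Whatever difference remains could also mislead us. Mice with failing hearts may breathe differently and struggle less in the tube, and the groups may habituate at different rates over three sessions. When true beat-to-beat variation is tiny, movement and timing errors from paw electrodes can make up much of RMSSD, while SDRR picks up the drift in heart rate as an animal settles. We could even see the groups in the reverse order.

The drug comparison suffers too. Pyridostigmine prolongs the action of acetylcholine that has already been released, so it could work well in a resting mouse and show little during restraint. Ordering extra animals is a poor remedy, since halving the gap roughly quadruples the number needed, and we are already looking for only half of it.

With this readout, we should therefore expect a small difference, plausibly close to zero, although labs report mixed results on how much infarction lowers variability in restrained C57BL/6 mice. We can be fairly sure of the compression, but cannot defend a number, and a value taken from freely moving mice would probably leave us badly underpowered.

We should hold the main order and switch to home cage telemetry. A pilot of about six surviving infarcted mice and six shams, including both sexes and recorded at rest after recovery from implantation, will give us a rough gap and spread from which to size the groups conservatively.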